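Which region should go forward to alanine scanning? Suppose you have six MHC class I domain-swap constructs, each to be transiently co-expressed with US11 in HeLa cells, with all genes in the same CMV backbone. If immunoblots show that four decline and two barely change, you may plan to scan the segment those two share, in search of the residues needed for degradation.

Each band reflects a balance between synthesis and removal, and once a substrate exceeds a pathway's capacity, the fraction removed falls. Under CMV, sensitive MHC class I can look stable despite binding US11. Your two unchanged chimeras might simply be expressed more strongly, which would send the scan to the wrong segment.

Repeat all six at the original dose, a fifth and a twentieth, with and without constant US11. Balance DNA with promoterless plasmid and include sensitive HLA-A. Divide each fraction remaining by that of identically tagged CD99. Growing loss on dilution means that abundance concealed sensitivity, so rebuild the map at the lowest dependable signal.

For any chimera that stays stable, verify by flow cytometry that expression per cell dropped and that HLA-A was degraded. Then label for 30 minutes and chase for 0 and 45 minutes to exclude US11-dependent turnover. Also compare the panel at levels found during infection, because surplus US11 may hide real preferences.

Scan the segment only if the difference between chimeras holds up under these checks.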